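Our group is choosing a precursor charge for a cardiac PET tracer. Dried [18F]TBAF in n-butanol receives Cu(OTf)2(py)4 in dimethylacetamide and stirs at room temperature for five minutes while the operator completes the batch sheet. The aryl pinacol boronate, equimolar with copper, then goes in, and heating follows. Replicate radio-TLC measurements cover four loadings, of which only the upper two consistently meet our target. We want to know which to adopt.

Each measurement is the fraction of lane activity in the product spot. It reflects both the loading n and the way the reaction was assembled. A conversion curve C(n) therefore gives the precursor requirement only for the sequence that produced it.

That requirement can be inflated when boronate is present from the outset or copper arrives last. Fluoride then has no time alone with copper, and conversion at low loading can be roughly halved. Here, however, the two already stir together for five minutes while the batch sheet is completed. That source of inflation is absent, and the curve can be read as usual.

The requirement is the smallest n for which C(n) reliably reaches the target. Adopt the lower of the two passing loadings, with equimolar copper. For n in micromoles, weigh n × molecular weight / 1000 milligrams of boronate. Keep the existing sequence and timing in production so that the curve continues to apply. There is no need to repeat the series.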